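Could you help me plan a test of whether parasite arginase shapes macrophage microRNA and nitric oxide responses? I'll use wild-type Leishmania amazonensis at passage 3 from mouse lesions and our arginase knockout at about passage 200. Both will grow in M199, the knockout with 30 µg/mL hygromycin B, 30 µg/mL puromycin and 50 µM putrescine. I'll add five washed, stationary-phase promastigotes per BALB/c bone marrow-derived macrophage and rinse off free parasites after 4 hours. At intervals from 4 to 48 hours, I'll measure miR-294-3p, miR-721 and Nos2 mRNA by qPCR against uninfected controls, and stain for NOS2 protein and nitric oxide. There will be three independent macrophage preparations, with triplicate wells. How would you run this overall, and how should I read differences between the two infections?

Your lines differ in arginase, but also by roughly 200 passages and drug selection. Could that history alone change the macrophage response? It readily could, because prolonged culture tends to reduce Leishmania virulence, metacyclic formation and survival in macrophages. Lower parasite burdens, more NOS2 and nitric oxide, and altered microRNAs could all follow, mimicking arginase loss. Washing removes the drugs but leaves those adaptations, and three macrophage preparations would simply reproduce them.

Restore arginase, with its glycosomal targeting signal, in your current knockout, and compare this add-back with an empty-vector knockout and, ideally, similarly passaged parental cells. Give all lines putrescine, match metacyclic proportions, and count infected cells and parasites per cell at each harvest. Keep your time course and uninfected controls, treating each macrophage preparation as one replicate.

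As planned, the experiment can show only that the two lines provoke different responses. Attribute a difference to arginase when the add-back reverses it, and suspect culture history when it persists despite restored enzyme activity.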